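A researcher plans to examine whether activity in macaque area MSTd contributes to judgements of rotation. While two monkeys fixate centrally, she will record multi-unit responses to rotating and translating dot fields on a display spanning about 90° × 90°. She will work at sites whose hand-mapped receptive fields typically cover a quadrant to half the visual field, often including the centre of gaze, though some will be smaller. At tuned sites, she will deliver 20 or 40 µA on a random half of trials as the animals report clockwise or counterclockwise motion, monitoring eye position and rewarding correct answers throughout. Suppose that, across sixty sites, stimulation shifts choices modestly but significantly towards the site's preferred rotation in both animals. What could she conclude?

My first thought is that a neuron seeing only part of a rotating field could mistake it for translation. With rotation centred on fixation, a small peripheral field sees nearly parallel motion. A quadrant sees directions spanning about 90°, and a hemifield about 180°, leaving net translation of roughly 90% and 60% of the local motion respectively. That falls further as a field extends across the centre and takes in opposing directions. So these large fields can often sample real rotational structure, although translation preference could contribute to tuning, especially at the smaller, eccentric ones.

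Would that overturn the result? Even a local direction signal, if the monkey uses it to choose clockwise or counterclockwise, contributes to the judgement. It would change the description of the code while leaving her causal question answered. Her translation responses and field maps also let her see how much rotation preference it predicts.

I also wonder whether the current overwhelms the local tuning. At 20 to 40 µA, direct activation should extend roughly 0.1 to 0.2 mm, against clusters of similar preference roughly half a millimetre across. Some spillover is likely, but it would dilute the effect. Neither spillover nor general distraction would readily push choices towards each site's own preference, and rewarding correct answers gives no incentive to report the stimulation.

I think she could conclude that activity at tuned MSTd sites causally contributes to these rotation judgements, biasing them in the direction that the tuning predicts. That would not establish that MSTd is necessary, or that every site is a dedicated rotation detector.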